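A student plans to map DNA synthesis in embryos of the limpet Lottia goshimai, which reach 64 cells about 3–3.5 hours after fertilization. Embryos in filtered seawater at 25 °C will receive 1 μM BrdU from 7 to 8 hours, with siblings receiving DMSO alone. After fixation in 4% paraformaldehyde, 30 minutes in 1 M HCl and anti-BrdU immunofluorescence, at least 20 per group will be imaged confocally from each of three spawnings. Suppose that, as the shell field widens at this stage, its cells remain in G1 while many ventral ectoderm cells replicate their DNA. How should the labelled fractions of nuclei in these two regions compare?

The antibody reports BrdU built into DNA, so a nucleus lights up if it spent part of that hour in S phase. I first wondered whether the pulse could be too short or too late to catch shell field cells. It would miss earlier replication, or cells already in G2, but cells that stay in G1 have no replication to miss. An hour is also generous for an embryo that completes six cleavages in about three hours, even allowing for later slowing.

Could something else mimic or hide the label? Repair synthesis should be far weaker than replication, and autofluorescence or antibody sticking to shell field secretions would be non-nuclear and present in the DMSO siblings. Poor uptake or denaturation would also dim the ventral nuclei, which provide an internal positive control. Without any incorporation, both regions would simply resemble the DMSO embryos.

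You should therefore see a much higher labelled fraction in the ventral ectoderm, with the shell field at or near zero. Score the surface layer in individual optical sections so that deeper labelled cells aren't assigned to it. This would fit widening through changes in cell shape or arrangement during that hour, while leaving earlier proliferation open.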